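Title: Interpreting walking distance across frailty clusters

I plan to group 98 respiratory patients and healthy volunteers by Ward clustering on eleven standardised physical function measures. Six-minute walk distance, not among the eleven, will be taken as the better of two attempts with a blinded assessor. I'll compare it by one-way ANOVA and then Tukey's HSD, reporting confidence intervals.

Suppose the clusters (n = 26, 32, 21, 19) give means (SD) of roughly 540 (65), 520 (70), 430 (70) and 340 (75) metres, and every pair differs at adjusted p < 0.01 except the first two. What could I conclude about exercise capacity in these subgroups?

You could conclude that the four clusters show three distinguishable levels of exercise capacity. The first two walk furthest, the third walks about 90 to 110 metres less, and the fourth walks a further 90 metres less. These gaps are about three times the roughly 30 metres usually regarded as clinically important in respiratory disease.

Tukey's test uses a pooled variance, so unequal spreads could distort the comparisons, particularly if a small cluster were much more variable than the rest. Here the SDs run only from 65 to 75 metres and the group sizes are fairly similar. The pooled SD of about 70 metres describes every cluster well, and the Tukey-Kramer form for unequal group sizes is appropriate.

From your figures, the simultaneous 95% intervals would be roughly 40 to 140 metres for the second cluster minus the third, and 30 to 150 metres for the third minus the fourth. For the first minus the second, the interval is roughly −30 to 70 metres. Those two clusters are therefore not distinguished by this test, although a meaningful difference between them remains possible.

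Because walking distance was not used to build the clusters, the differences are not simply a product of the clustering procedure. They support the interpretation that your groupings capture real differences in functional exercise capacity, with the fourth cluster the most limited.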